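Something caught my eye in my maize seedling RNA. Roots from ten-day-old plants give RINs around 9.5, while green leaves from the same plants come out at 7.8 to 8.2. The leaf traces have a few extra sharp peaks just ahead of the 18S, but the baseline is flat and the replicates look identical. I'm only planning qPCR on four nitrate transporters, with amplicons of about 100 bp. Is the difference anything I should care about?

No, your RNA sounds fine. The extra sharp peaks are almost certainly chloroplast ribosomal RNAs, namely the 16S and the naturally cleaved pieces of the 23S. Green leaves have plenty of these and roots have very little. The RIN algorithm was trained on mammalian RNA, so it treats signal in that region as breakdown and marks leaves down. Real degradation would give you a raised baseline, a smear toward smaller sizes and a shrinking 25S peak. Amplicons of 100 bp would tolerate a fair amount of that anyway.

Go ahead with DNase treatment and reverse transcribe the same amount from every sample, typically 500 ng to 1 µg. Include controls without reverse transcriptase, particularly for NRT2 genes, some of which lack introns. Check for single melt peaks and primer efficiencies of about 90 to 110%, since transporter paralogues can be very similar.

The one practical consequence is that chloroplast rRNA makes up a sizeable share of leaf RNA, so equal total input doesn't mean equal mRNA, and reference Cq values may differ between tissues. Normalise to two or three reference genes that hold steady in your samples, and confirm that they behave consistently in both organs if you plan to compare roots directly with leaves.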